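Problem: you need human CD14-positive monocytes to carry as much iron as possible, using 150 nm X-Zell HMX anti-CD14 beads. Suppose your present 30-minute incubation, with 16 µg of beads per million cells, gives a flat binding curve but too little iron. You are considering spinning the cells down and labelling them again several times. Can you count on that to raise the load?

Yes. With these beads and cells, repeated rounds raise loading, and can double or triple it. If you stop after one, binding can settle at a third to a half of what is attainable, even with about 95% of the beads unused. Why it stalls is unresolved.

Start with 10^6 cells and 16 µg of beads in 100 µL of PBS containing 5% BSA. Hold at 4 °C for 30 minutes and mix at 10-minute intervals. Pellet and resuspend, then incubate with 48 µg. Use 16 µg for every subsequent round. Loading can flatten by the third, which costs five times the beads and three times the incubation time.

To follow progress, dilute a sample to 10 mL, wash twice at 300 × g for 10 minutes and assay iron, subtracting identically treated CD14-negative cells.

Nobody should promise that this outperforms the same total dose and time in one step, and effects on viability and function aren't established, so check those if they matter. Go ahead, and stop when specific iron no longer increases.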